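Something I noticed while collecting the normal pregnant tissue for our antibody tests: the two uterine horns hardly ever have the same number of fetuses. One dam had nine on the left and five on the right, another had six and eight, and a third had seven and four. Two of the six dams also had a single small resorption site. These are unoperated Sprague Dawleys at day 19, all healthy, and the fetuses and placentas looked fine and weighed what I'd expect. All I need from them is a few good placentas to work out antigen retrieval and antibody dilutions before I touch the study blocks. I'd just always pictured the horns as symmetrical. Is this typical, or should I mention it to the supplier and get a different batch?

That's entirely typical, so there's no need to contact the supplier or replace them. Each ovary releases its own number of eggs, and rat embryos don't cross between horns, so splits such as nine and five are common. Your totals of 11 to 14 are normal for Sprague Dawleys, as is the occasional single resorption.

Take two or three placentas from healthy fetuses in each of a few dams, skipping the resorption sites. Halve them through the center, perpendicular to the flat face, so that each section shows labyrinth, junctional zone and decidua.

What matters most is matching the fixative, fixation time and processing to your study blocks, since those determine how well your retrieval conditions and dilutions will transfer. Embed a few spares too, as they'll make useful controls for later staining runs.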